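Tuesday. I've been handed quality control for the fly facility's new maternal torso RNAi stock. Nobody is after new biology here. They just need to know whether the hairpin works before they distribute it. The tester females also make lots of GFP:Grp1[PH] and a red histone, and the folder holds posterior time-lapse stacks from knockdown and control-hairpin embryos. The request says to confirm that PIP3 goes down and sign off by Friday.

I'm tempted to look for a dark pole, but I could reject a good stock that way. Even without Torso, this much sensor can linger there and spread, possibly on other phosphoinositides.

So I need each bud's raw rim mean over its cytoplasmic mean, leaving out the nucleus, averaged per embryo. I'll plot five minutes of frames ending at cycle 10 metaphase and run Mann–Whitney on the metaphase values. Looking 150 seconds too soon could miss a real knockdown. The approach isn't well validated, so I'll ask for torso mutant movies to see what true loss looks like.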